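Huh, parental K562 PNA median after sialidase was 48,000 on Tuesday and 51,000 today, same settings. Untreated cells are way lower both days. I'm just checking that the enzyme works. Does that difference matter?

No, that's about 6%, which is ordinary day-to-day variation for lectin staining by flow. Treated cells were far brighter than untreated on both days, so your sialidase is working and you can carry on using it.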